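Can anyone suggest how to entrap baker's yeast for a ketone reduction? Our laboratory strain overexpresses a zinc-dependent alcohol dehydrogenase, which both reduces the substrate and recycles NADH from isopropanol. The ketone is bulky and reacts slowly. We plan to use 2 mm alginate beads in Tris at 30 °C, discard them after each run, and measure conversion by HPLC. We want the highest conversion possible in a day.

Your description leaves open what will crosslink the gel. That sounds like a purely mechanical choice, but a crosslinker sits alongside the catalyst and shapes the pores that feed it, so it can change how far a slow reaction gets. If you default to calcium, you might blame the enzyme for a shortfall that belongs to the bead.

With Candida parapsilosis, which also uses a zinc enzyme and isopropanol, fresh zinc-alginate beads can substantially outperform calcium on sluggish ketones, and fall behind only on repeated use. Zinc may assist the enzyme, or the gel may simply be more permeable. For your strain, a benefit is only a suspicion.

Since your beads are disposable, it is well worth testing. Make one slurry at about 1.3% alginate and drip equal portions into chilled 2% w/v zinc chloride and calcium chloride. Give both 12 hours to cure and three Tris washes. At equal biomass, measure conversion at 2, 4, 8 and 24 hours on your bulky ketone, because an easy stand-in may finish alike in both. Adopt zinc if it leads and the enantiomeric excess holds.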